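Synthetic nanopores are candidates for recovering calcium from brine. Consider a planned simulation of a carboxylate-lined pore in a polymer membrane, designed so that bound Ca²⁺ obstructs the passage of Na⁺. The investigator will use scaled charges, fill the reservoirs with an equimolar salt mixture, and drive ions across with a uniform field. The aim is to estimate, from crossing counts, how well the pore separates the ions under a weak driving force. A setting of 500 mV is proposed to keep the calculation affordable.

A crossing ratio belongs to the voltage at which it is collected. Increasing the field yields more events, but it can also change which ion gets through. In equimolar salt, a charge-scaled model of the CaV1 channel favors calcium by tens to one at 100 mV and shows essentially no preference at 200 mV. Simulated TRPV channels lose selectivity in a similar way. A polymer pore need not share their thresholds, but any pore that separates ions by blocking deserves a check, since a fast run could lead to a good design being discarded.

The most important step is to choose a reference voltage that is low enough. Take about 100 mV or less. A reference at 400 mV might agree with 500 mV merely because the preference has vanished at both. Linear current–voltage curves in single salts are no substitute, as the CaV1 model has those over the physiological range and still loses its selectivity.

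Next, convert each voltage to an input field using E = V/(sL), where s is the charge scaling factor and L is the box height. With s = 0.8 and L = 10 nm, 100 mV requires 12.5 mV/nm. Recalculate for every box, so that designs are compared at the same effective voltage.

Then run the identical mixture at the reference and proposed voltages, and count complete passages. Compute a binomial confidence interval for the calcium fraction p, and convert its limits to ratios with p/(1 − p). The scarcer ion limits precision, so extend the reference run until its interval is useful, which may take tens of microseconds or more. Overlap between two very wide intervals does not establish agreement.

Finally, compare the ratios. If the reference is clearly more selective, report it, noting that the preference under still weaker driving may well be larger. For this membrane, schedule production at 100 mV, and move to 500 mV only after close agreement has been shown.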